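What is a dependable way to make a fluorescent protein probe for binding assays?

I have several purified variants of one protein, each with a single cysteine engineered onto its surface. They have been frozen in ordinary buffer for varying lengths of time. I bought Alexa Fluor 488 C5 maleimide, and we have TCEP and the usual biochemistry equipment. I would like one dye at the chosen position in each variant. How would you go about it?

Best answer: Confirm on a nonreducing SDS-PAGE gel that each variant is reduced before you add any dye. Load an untreated aliquot beside one given 10 mM DTT for 30 minutes at room temperature. A band at twice the monomer mass suggests a disulfide dimer. If some remains after treatment, try other concentrations and times.

Simply adding TCEP is risky because some of these dimers resist it, for unknown reasons. The evidence is limited to full-length cytochrome b5, so include a TCEP lane and let your own protein decide. If it has essential native disulfides, it may need gentler reduction.

Failure is easily hidden. During a long incubation, maleimide attaches to lysines and the amino terminus even when the cysteine is unavailable. The product is fluorescent and may bind its partner and be displaced by unlabeled protein, just as you hoped.

Once you have conditions that yield essentially pure monomer, apply them to the whole batch. Remove the DTT completely by desalting, or it will consume your maleimide. Without pausing, since the dimer can re-form, add dye at a fivefold molar excess. Allow two hours at room temperature near pH 7.4, then separate out the free dye. Process cysteine-free protein in parallel, which should come out nearly blank. Treat poor incorporation as a reason to recheck reduction and DTT removal, and resist adding more dye or leaving it overnight.

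To get the dye concentration, take absorbance at 493 nm, subtract any heme contribution, and divide by 72,000 M⁻¹ cm⁻¹ times the path length. This should approximately equal the protein concentration. If you see a fluorescent dimer that DTT breaks apart, dye has attached at another site.

Finish with trypsin digestion and tandem mass spectrometry, because intact mass gives only the number of dyes. Permit +698.099 Da and +716.110 Da (hydrolyzed) on cysteine, lysine and the amino terminus. Accept the probe when cysteine alone is labeled.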